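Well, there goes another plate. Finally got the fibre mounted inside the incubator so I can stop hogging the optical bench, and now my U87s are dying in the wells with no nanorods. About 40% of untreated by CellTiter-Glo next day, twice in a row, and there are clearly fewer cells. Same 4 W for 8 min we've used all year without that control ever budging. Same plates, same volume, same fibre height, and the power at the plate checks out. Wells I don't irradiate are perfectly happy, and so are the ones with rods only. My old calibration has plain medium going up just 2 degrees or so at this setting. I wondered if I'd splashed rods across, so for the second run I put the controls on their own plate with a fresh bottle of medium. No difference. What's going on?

My best bet is overheating because the wells now start at 37 °C. On the bench, the plate was probably cooling towards room temperature, so the same rise could now take cells past 42 or 43 °C. The warmer start can cut tolerable power severalfold. Your 2 degrees doesn't rule this out, since the cells may run hotter than a probe in the medium shows.

1. Titrate rod-free cells inside the incubator, starting near a tenth of your old power: try 0, 0.4, 0.8, 1.2, 1.6 and 2 W for eight minutes.
2. To confirm the cause, irradiate cells at 4 W with the same mount, starting one plate at room temperature and another at 37 °C. Survival in the cooler plate points to heat.
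3. Measure the temperature in a spare well inside the incubator over the full eight minutes. Keep a fine thermocouple near the bottom, just outside the beam, and follow your usual well sequence, since neighbours warm each other. Readings below 40 °C don't guarantee survival.
4. If the cooler plate dies too, check for a smaller spot after remounting or reflection from the steel shelf. Compare the spot on a card and raise the plate well above a beam dump.

Choose a power below the first drop in next-day viability or cell count, then re-establish killing with rods, which may need much less power now. To match this year's data, going back to the bench is safest, because the rod wells will also run hotter inside.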